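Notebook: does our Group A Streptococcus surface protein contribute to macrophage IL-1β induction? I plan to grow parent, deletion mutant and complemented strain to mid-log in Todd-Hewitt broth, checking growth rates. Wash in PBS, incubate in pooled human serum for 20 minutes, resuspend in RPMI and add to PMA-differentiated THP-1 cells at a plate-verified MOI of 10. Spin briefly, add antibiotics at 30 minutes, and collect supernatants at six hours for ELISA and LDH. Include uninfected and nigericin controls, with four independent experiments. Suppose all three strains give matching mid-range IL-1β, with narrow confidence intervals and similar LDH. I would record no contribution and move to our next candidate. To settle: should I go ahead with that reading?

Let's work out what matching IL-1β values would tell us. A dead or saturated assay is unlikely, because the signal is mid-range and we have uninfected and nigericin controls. Growth checks and plated inocula establish equal input, and similar LDH argues against unequal lysis. But is input the dose that the macrophages respond to? Antibiotics arrive at 30 minutes, so for most of the six hours the live bacteria are those already ingested, and we have not counted them.

We have deleted a surface protein and then exposed that surface to antibody and complement. Group A Streptococcus uses several such proteins to resist phagocytosis, so the mutant could well be taken up more readily. More bacteria inside, each inducing less IL-1β, could give the parent's total. The complemented strain would simply behave like the parent, and narrow intervals cannot expose a bias that recurs in every experiment. We should not assume that this has happened, because uptake may be equal or release may be triggered from outside the cell.

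For now we should record similar release at equal input, with the contribution unresolved. We then repeat with and without serum, counting intracellular bacteria after about an hour of antibiotics and again when we collect IL-1β at six hours. Where loads differ, we titrate the inocula and compare at matched loads. A deficit there, restored by complementation, supports a contribution. If uptake, survival and release all match, we can move on.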